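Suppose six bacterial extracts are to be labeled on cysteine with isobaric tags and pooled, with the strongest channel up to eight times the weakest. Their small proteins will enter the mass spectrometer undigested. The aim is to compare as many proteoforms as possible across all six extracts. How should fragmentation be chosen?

Each comparison requires backbone fragments to name the proteoform and six reporters to measure it. Yield therefore equals cysteine-containing identifications multiplied by the fraction with complete reporters.

For small iodoTMT-labeled E. coli proteoforms on a FAIMS-equipped Tribrid, stepped HCD at 30/40/50% leaves that fraction near a quarter despite accurate-looking ratios, probably because sequencing energies liberate few reporters. Giving each task its own scan lowers identifications by about 30% but lifts the fraction to around 60%, nearly doubling the product. Start with 25% CID for identity plus 80% HCD for reporters.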